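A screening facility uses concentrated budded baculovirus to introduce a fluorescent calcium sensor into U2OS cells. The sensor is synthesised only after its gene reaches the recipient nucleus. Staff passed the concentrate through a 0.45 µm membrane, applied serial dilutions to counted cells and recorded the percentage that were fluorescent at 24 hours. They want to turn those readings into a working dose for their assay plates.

Each positive cell reflects successful gene delivery. Filtering concentrates undermines such counts as a guide to potency when the payload is loose protein enclosed during budding. This sensor arrives solely as DNA, so filtration is acceptable and ordinary titration applies. When 10% of N cells respond, most responders have received one transducing unit, meaning that the added stock volume, V mL, held about 0.1N units. The titre is therefore 0.1N/V per mL. Divide the units wanted in each well by this value, and dispense that volume of the filtered stock.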